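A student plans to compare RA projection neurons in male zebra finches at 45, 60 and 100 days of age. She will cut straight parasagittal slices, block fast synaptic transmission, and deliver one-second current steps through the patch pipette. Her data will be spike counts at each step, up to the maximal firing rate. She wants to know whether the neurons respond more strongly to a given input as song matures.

**1. When can a straight parasagittal cut mislead someone recording in RA?**

It can do so when the aim is to measure the total strength or number of HVC inputs. Those measurements depend on recruiting the HVC tract, and straight slices may give smaller maximal currents than slices tilted by 26°. Such work calls for comparing both cuts in birds of the same age first.

**2. Where does the input come from in this experiment, and why does that matter?**

It comes from the pipette. The student sets its size herself, and it reaches the cell without passing along any HVC axon. Her maximal firing rate describes the neuron's own excitability, so the amount of tract available for stimulation does not enter the measurement.

**3. How should she proceed?**

Straight parasagittal slices are adequate, and she has no reason to spend birds on comparing planes. She should prepare all three groups as planned, plot firing rate against injected current for each cell, and compare the curves across ages.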